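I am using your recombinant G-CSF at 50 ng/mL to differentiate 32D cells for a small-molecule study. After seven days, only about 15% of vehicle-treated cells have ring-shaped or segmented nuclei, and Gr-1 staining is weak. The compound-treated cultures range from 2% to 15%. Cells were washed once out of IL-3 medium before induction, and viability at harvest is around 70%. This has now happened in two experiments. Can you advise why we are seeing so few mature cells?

The likeliest cause is IL-3 carryover, since even a little keeps 32D cells proliferating and opposes G-CSF-driven maturation. Wash three times in a large volume of IL-3-free medium, and check that the induction medium contains no WEHI-3 conditioned medium. Your G-CSF dose of 50 ng/mL should be sufficient.

Day 7 may also be too early, as maturation often takes 10 to 14 days. Seed at about 200,000 cells/mL, keep them below one million/mL, and replace the medium, G-CSF and compound every two to three days. Some death follows IL-3 withdrawal, so 70% viability is not alarming.

The next possibility is the cell stock. Sublines vary in G-CSF receptor expression, and responsiveness can decline with passage or overgrowth. Use an early-passage vial of a line known to differentiate, such as 32Dcl3. Less likely, the G-CSF has lost activity through repeated thawing or dilute storage, which single-use aliquots with carrier protein help prevent.

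To separate these, run a pilot comparing one wash with three, including wells with no cytokine, fresh G-CSF and no vehicle. Count on day 3, and make cytospins on days 7, 10 and 14. Without cytokine, thoroughly washed cells should mostly die within two to three days. Survival after only the single wash indicates carryover, while continued growth after three suggests factor independence and calls for new cells. If they die just as quickly with fresh G-CSF, suspect low receptor expression and switch stocks or use receptor-transduced 32D cells. Better maturation without vehicle implicates the solvent, so keep DMSO at or below 0.1%.

Gr-1 can be weak in 32D cells, so rely on morphology, scoring 200 cells blind, supported by CD11b. Hold off interpreting the 2% to 15% compound range until the vehicle control matures reliably.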